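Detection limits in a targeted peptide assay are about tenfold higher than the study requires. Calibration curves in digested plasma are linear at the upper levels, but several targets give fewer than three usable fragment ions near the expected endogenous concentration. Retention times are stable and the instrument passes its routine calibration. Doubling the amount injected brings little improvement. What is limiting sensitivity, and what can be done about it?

The plasma background is the most likely limit. Injecting more raises the matrix along with the target, so suppression and interference persist and the weaker fragments stay buried. On a trapping instrument, coisolated ions also use up the AGC target.

To confirm this, compare the same low amount of heavy standard in plasma digest and in a dilute, simple carrier digest. Good fragments only in the simple sample implicate the matrix. If both are poor, optimize charge state and collision energy, check for adsorption losses, or choose better peptides. On a Q Exactive Plus, start the energy series at the minimum direct CE of 10 and step up by 2. Short, doubly charged peptides ending in arginine, near m/z 400 to 460, often do best at 10 to 12, probably because the usual NCE 27 overfragments them.

On an Orbitrap, also look at injection times as the targets elute. If fills end early, narrow the isolation window to about 0.7 m/z and raise the AGC target. If they reach the time limit, tighten the scheduling and allow 120 to 250 ms at 60,000 to 120,000 resolution, keeping eight to ten points per peak. On a triple quadrupole, use longer dwell times and cleaner transitions.

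These changes may give a severalfold gain, but tenfold will probably require a simpler sample. I would try depleting the abundant proteins, checking that the targets are not lost with them, and add high pH reversed phase fractionation if necessary. For a large study, antipeptide antibody enrichment costs more to establish but often gains a hundredfold or more with better throughput. Add heavy standards before any peptide separation, then redetermine the detection limits.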